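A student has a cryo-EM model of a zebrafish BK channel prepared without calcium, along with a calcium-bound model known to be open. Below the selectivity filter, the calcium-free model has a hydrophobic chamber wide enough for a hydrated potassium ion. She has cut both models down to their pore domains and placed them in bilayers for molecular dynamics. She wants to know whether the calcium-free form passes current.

**1. Removing all protein position restraints before measuring current matters most. Why, and when is it done?**

Dewetting can require the inner helices to approach each other and turn hydrophobic side chains inward. A restrained backbone prevents this even with free side chains, so a closed channel can look open.

Treat both models identically. Minimize, then let the cavities fill for about 50 ns with backbone restraints of 1000 kJ/mol/nm². Release everything and run at least 200 ns without voltage. Continue until cavity water count, Cα distances between opposite inner helices, pore-lining side-chain orientations and hinge hydrogen bonds plateau.

**2. How should she measure current and exclude artifacts?**

She should run five to ten unrestrained replicas of roughly 1 µs at 300 mV in 1 M KCl. The field is E = V/Lz for box height Lz. Current is I = Ne/t for N net crossings in time t, with e the elementary charge. An optional repeat with restrained inner helices shows how much relaxation matters.

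Any compaction must be modest, reproducible and absent from the control, with the tetramer intact. Lipids entering between subunits can dry an open cavity or collapse a closed one. If they enter, she should add cavity dummy atoms that weakly repel only lipid tail carbons, confirm that hydration and current match unmodified replicas without entry, and report the entry.

**3. What can she conclude?**

The relaxed state is non-conducting if both hydration and current lie well below the control. Its cavity may still hold around half the density of bulk water or more. Hydration should be similar when checked at 150 mV and 0.15 M salt.

She should report deposited and relaxed conformations separately. The outcome does not prove that she has the physiological closed state, and it may leave gating at the filter or a bundle crossing unresolved.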